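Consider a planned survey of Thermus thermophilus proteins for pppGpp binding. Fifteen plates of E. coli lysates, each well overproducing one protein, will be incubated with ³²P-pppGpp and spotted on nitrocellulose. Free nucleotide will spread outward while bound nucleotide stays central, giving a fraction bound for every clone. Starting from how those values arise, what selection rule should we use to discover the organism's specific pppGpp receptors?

Begin with a plate whose fractions bound have mean μ and standard deviation σ. Setting Z = (F − μ)/σ and requiring Z > 2.5 means that a well's fraction bound, F, must exceed μ + 2.5σ. The bar is thus set by everything on the plate that retains probe, including proteins that also bind GTP.

Now suppose excess GTP strips probe from those proteins. Their signals fall, μ and σ shrink, and the bar may drop beneath a selective binder that previously fell short. A real target can indeed move from just below the bar to near the top with GTP, while many other hits disappear. Only PurR is known to gain this way, however, and this account is merely the likely explanation. Fluctuation between runs could also do it.

Whatever the cause, each condition can find wells that the other misses, so competition restricted to plain hits is incomplete. Run all fifteen plates at about 0.2 nM probe, with and without 100 µM unlabeled GTP. Recalculate μ and σ for every plate in each condition, take the union of the hits, and confirm them by titrating purified protein.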